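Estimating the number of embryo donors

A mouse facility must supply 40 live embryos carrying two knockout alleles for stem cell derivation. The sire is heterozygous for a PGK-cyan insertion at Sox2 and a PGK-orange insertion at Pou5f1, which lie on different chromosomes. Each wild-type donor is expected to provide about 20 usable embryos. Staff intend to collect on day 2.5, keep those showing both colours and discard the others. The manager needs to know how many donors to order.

Mendelian arithmetic suggests eight donors, since a quarter of 160 embryos is 40. However, staff can select only the carriers they can see. A PGK cassette within a developmentally regulated gene may remain faint until that gene is strongly transcribed, so the sorting day must be settled before the order is placed.

Begin by dating strong zygotic expression for each host, leaving aside maternal stores and trace transcription. This gives provisional reporter onsets around the 8-cell stage for Pou5f1 and at the blastocyst stage for Sox2.

Next, write each visible fraction as p = t × d, where t is the probability of inheritance and d is the proportion of carriers detectable. Use d near zero before onset and near one afterwards, with dim carriers in between. For unlinked reporters A and B, the two-colour yield is pA × pB. The single-colour fractions are pA(1 − pB) and pB(1 − pA), and the dark fraction is (1 − pA)(1 − pB). Here it follows that:

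Donors needed = 40 ÷ (20 × pA × pB).

On day 2.5, the cyan fraction is near zero, and no reasonable order will meet the target. By about day 4.5, both fractions should approach 0.5. Eight donors then suffice on average, with extras needed for chance and culture losses. Staff can save work by keeping orange morulae and checking those for cyan later.

Before ordering, track a small batch individually alongside noncarriers and genotype it to measure d. Adopt the earliest stage giving clean separation for each colour. During production, confirm that each colour marks about half the embryos examined, since a deficit suggests missed carriers. Immunostain samples of the selected and rejected pools for the targeted proteins.

This calibration is necessary because the link to host timing rests on qualitative observations at two loci. Its mechanism is untested, and fluorophore brightness and maturation may also affect the usable day.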